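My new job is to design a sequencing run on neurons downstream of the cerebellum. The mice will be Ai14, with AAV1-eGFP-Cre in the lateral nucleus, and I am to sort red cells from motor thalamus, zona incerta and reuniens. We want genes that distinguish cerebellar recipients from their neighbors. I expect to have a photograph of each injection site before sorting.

Those photographs cannot tell me why a cell is red. Even contained-looking injections tend to infect some parabrachial neurons, and reuniens gets parabrachial input, so I could end up profiling the wrong pathway's recipients. I need to save each hindbrain and inspect the whole ipsilateral parabrachial nucleus, plus its targets in spare forebrain tissue. Red parabrachial cells alone won't settle it, since cerebellar axons end there too. I will sequence the two established targets, motor thalamus and zona incerta, and postpone reuniens until retrograde tracing confirms its cerebellar input.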